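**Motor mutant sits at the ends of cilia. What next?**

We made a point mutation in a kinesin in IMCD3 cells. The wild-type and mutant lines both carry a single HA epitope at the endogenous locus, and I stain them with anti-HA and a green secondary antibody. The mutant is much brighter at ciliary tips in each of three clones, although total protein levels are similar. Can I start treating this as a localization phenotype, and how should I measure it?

**Best answer**

A hasty claim from images like these can blame a mutation for something that also depends on its label. That happens when a fluorescent protein, especially an overproduced one, holds the mutant at a crowded site, possibly by sticking to itself. The wild type may never reach that local concentration, so one would repeat both constructs with an unrelated monomeric tag.

Your protein has one small HA epitope and is expressed from its own locus. The green signal comes from an antibody added to fixed cells, so no fluorescent protein was present to retain anything. This is already the sort of experiment used to settle such doubts, and you can proceed without rebuilding.

Use an axonemal stain and a basal body marker to orient each cilium. Measure mean intensities, subtract nearby background from tip and shaft, and divide the first by the second. Ratios around one indicate no enrichment. Compare genotypes using clone averages. Then stain IFT88 to see whether transport machinery accumulates too, and investigate whether arrival, anchoring or return has changed.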